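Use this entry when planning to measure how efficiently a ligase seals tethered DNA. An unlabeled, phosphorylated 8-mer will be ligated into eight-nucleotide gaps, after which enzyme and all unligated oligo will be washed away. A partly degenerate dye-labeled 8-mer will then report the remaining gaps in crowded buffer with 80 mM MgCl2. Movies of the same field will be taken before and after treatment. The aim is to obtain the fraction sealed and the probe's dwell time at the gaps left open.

Read the loss of localizations as a loss of open gaps, and keep the dwell time measured before ligation.

Matched competitor that remains in solution with such a probe can shorten measured dwells in this kind of buffer. Evidence is limited and results differ between labs, so those mixtures call for a dwell check. Here, the wash leaves no free oligo that could displace probe or interrupt its rebinding. Sealed gaps go dark and open ones behave as before.

1. Image the untreated field and fit its dwell distribution, because this also describes the gaps that will stay open.

2. Ligate and wash, then restore the original probe concentration, buffer and imaging settings, so that each open gap gives the same average signal.

3. Subtract background from both localization rates, because nonspecific binding would look like unsealed DNA. Call the earlier rate L₀ and the later rate L.

4. Calculate the sealed fraction as 1 − L/L₀, since dwell time and frequency per open gap cancel. Report it with the original dwell time, and skip the competitor titration.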